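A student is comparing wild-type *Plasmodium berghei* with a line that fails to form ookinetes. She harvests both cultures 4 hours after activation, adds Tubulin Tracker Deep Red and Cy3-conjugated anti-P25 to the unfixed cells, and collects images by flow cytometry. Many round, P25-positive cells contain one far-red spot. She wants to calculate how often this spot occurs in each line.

Keep the direct stain and count the cells with a focus. This follows from how the image arises.

A visible spot requires both polymerized tubulin and dye that reaches it. Ignoring background and detection errors, the observed fraction is f = p × a, where p is the fraction with the structure and a is the fraction of those admitting enough dye.

In intact 24-hour ookinetes, a can approach zero, so f says little about p. Those cells call for 2 minutes in 250 µg/mL lysophosphatidylcholine and a wash before staining, which restores access in only some.

These samples were taken at 4 hours, when females and zygotes admit the probe. Thus f is a reasonable guide to p without treatment. Gate on P25, circularity and aspect ratio, then divide focus-bearing cells by all gated cells for each line. The denominator includes unfertilized females as well as zygotes.

Reports on stage-dependent staining are sparse and inconsistent across laboratories, so check for clear wild-type foci in each run and confirm any defect by fixed-cell immunofluorescence.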